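Read hastily, a low count with a receptor-binding probe says that a tumor holds few T cells against a vaccine's target. But a cytokine assay can find more in the same sample. These impaired cells probably lack the receptor density or grip needed to hold the probe.

Similarly, mouse inner ear cultures given high doses of cisplatin seem to lose their hair cells. The cells are there, but their identifying protein has faded, probably because protein synthesis is inhibited. Each time, a cell in trouble slips below the threshold of detection.

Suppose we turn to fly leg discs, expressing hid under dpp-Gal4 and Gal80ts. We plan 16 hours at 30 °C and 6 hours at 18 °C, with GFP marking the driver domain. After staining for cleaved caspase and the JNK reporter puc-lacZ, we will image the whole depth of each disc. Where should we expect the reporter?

Some of these cells will be deep into injury when we look, and such cells can test negative merely because they cannot sustain a signal. For the probe or the hair cell protein, substitute puc-lacZ. In wing discs, this schedule leaves it high in survivors and depleted in dying cells, probably through apoptosis itself. I suspect that legs will look the same, tempting us to say that dying cells never activated JNK.

To find out, change the schedule. In wings, a 6-hour pulse shows little induction at once, but labels both populations after 6 hours of recovery. Those timings may not transfer, so pulse the leg discs for 6 hours and sample after 0, 6, 12 and 24 hours at 18 °C, beside controls without hid. If the long pulse hides a response, caspase-positive cells should carry reporter somewhere in that series.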